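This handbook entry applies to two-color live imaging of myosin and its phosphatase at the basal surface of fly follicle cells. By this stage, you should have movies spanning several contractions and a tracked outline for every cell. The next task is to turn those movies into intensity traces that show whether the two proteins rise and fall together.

These images arise as phosphatase shifts toward each myosin pulse within a nearly constant basal pool.

1. Register each cell and average myosin over time to locate its brightest medial patch independently of phosphatase.
2. Measure both proteins in a small square inside that patch, because broad masks include depleted areas that cancel the gain.
3. Hold the square fixed within the cell, since repicking bright pixels can create correlations.
4. Compare bleach-corrected, mean-normalized traces with whole-cell traces, because local cycling with a steady total suggests redistribution.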